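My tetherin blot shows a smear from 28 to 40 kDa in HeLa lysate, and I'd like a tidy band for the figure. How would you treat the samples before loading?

Treat the lysate with PNGase F. Tetherin has two N-linked glycosylation sites carrying variable sugars, so your smear is normal, and removing them should collapse it to around 20 kDa.

1. Lyse in RIPA or 1% Triton buffer with protease inhibitors. RIPA extracts this raft-associated protein more completely. Clear the lysate and take about 20 µg of protein in 9 µL.

2. Add 1 µL of 10x denaturing buffer, giving 0.5% SDS and 40 mM DTT, and heat at 95 °C for ten minutes. This exposes the glycans and reduces the disulfide-linked dimer.

3. Cool, then add NP-40 to 1% and the supplier's reaction buffer, bringing the volume to about 20 µL. The NP-40 is essential because SDS otherwise inhibits the enzyme.

4. Add 1 µL of PNGase F and incubate at 37 °C for one to two hours. Take a matching sample through without enzyme.

5. Add reducing sample buffer, heat for five minutes and run on a 12 to 15% gel. Transfer to 0.2 µm membrane so that you retain the smaller protein.

If you get a ladder or residual smear, digestion is probably incomplete, so halve the lysate or digest overnight. A band near 40 kDa may be surviving dimer, which calls for fresh DTT. A close doublet near 20 kDa can be real, as tetherin has two translation start sites.

Try one sample first, because some tetherin antibodies work poorly on reduced protein. If the signal disappears, switch antibody or digest without DTT and expect the dimer. Endo H won't help here, since it leaves the mature complex glycans intact.

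For the figure, show an untreated lane alongside and mention the digestion in the legend. If your point concerns tetherin maturation, keep the smear, as it carries that information.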